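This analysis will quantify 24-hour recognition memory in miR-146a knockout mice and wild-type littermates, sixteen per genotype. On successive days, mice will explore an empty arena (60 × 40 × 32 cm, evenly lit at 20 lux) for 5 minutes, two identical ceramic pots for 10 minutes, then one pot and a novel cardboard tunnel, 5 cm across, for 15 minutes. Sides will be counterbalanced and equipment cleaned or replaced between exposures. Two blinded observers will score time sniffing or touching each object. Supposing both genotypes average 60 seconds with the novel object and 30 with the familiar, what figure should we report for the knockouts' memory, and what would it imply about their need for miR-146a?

The knockouts' discrimination index would be (60 − 30)/90 = 0.33, or 67% preference, but we could not report it as memory or conclude that miR-146a is dispensable. The novel object is always a cardboard tunnel, which mice can enter and chew, and it could easily attract twice the exploration of a ceramic pot without any recollection. Amnesic knockouts could therefore match normal littermates. Counterbalancing sides handles position bias but leaves this preference intact.

We will instead use two non-chewable objects that cannot be entered, confirm that naive mice explore them equally, and counterbalance which is novel. Similar above-chance indices would then support preserved 24-hour recognition.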